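Cas12a assays are meant to pick out one DNA sequence from a crowded sample. Unrelated DNA slows them, probably because the enzyme spends time attached to near matches. A sluggish signal can therefore come from a sample with plenty of target, because too little enzyme is free to find it.

Signal can also mislead in developing fly wings. Adding large amounts of an always-active receptor can reduce a pathway's output, probably by monopolizing a partner required by the resident receptor. In both systems, a low reading seems to reflect who holds a shared component, although the target DNA or the resident receptor is still present.

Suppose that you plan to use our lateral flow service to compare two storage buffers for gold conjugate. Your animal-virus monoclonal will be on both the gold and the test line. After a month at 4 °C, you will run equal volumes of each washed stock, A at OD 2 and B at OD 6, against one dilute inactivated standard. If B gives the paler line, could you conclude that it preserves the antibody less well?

Your conjugate and test line share the viral epitopes, much as decoys and target share the enzyme, or the two receptors their partner. Stock B delivers three times as much of the competitor that arrives first. It could be perfectly preserved and give a paler line, probably by leaving fewer epitopes open for capture. You might discard the better buffer. And whereas a geneticist can supply more partner, you cannot add epitopes to a virus particle, so adjust the detector.

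On same-monoclonal strips, more conjugate or more antibody per particle can mean less signal, and washing is no guarantee against it. This is not seen in every lab, and some strips improve up to OD 4–6. Before storing anything, map fresh conjugate at 0.5–2 times the minimum stabilizing loading against OD 0.5–8, with fixed volume and duplicate weak positives and blanks. Choose a stable, clean setting at which reducing the detector weakens the line, and compare both buffers at that same loading and OD.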